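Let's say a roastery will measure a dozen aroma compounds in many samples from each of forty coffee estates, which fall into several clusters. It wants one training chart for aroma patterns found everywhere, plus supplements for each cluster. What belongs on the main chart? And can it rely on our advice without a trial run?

One part needs no trial: separate cluster fits often put identical components below .95 congruence, however you rotate them. So fit the estates jointly, fix the component total, and watch explained variance as more components become cluster-specific.

Can you trust that count? In simulations it's usually right if you know the total, but only half the time if you don't, and near matches sometimes slip through as shared. For real coffee, check that your own curve flattens. Put whatever remains common at that point on the main chart.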